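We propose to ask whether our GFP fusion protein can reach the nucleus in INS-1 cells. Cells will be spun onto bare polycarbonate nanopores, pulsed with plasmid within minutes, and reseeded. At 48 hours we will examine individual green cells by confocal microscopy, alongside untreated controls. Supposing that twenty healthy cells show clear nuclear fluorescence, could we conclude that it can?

The short interval between landing and pulsing gave me pause. Cells pressed onto a material may not stick promptly, which probably leaves a poor seal for delivery. With INS-1 cells, bare polycarbonate yields far fewer positives than an alumina-coated membrane does, so it could spoil a measurement averaged over the culture.

Your question, however, is answered within each expressing cell. The membrane may well make those cells scarce, but every one that you score has evidently received the plasmid, and the cells that missed out cannot change where its fluorescence lies. The result would support your conclusion. Use the bare membranes and image as proposed.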